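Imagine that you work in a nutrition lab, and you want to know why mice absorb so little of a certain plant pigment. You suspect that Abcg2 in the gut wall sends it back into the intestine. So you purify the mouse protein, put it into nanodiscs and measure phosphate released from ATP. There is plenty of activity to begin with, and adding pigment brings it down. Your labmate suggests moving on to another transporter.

Don't move on yet. Think of your signal as the average speed of a fleet of trucks, some empty and some loaded. Call the loaded fraction f, and the average is (1 − f) times the empty speed plus f times the loaded speed. If the empty trucks are racing, loading lowers the average even though deliveries are being made.

Human ABCG2 idles in liposomes, and topotecan speeds it up. In nanodiscs it races, and that same substrate slows it down. Has it hit a speed limit? No, because estrone-3-sulfate, a smaller cargo, pushes it faster still. We think bulkier cargo delays closure, although the evidence is slim and you must check your mouse protein yourself.

So run the pigment at several concentrations, next to no drug, a known activator and a known blocker. Make new discs and see whether the drop holds. Try liposomes, and compare the actual rates as well as the percentages. Above all, measure whether ATP drives the pigment itself into Abcg2-containing vesicles. That is the experiment that tests your idea.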